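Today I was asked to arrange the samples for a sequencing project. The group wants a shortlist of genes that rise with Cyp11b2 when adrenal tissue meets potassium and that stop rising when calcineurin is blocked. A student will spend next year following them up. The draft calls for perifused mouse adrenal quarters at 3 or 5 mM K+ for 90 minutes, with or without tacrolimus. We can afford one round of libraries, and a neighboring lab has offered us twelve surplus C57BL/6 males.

The whole shortlist depends on Cyp11b2 going up in the vehicle samples, so I need to settle that first. With this stimulus I can expect about twice the transcript in fragments from females and no measurable change in fragments from males. If I accept the free mice, I may have no induction against which to match other genes, and tacrolimus would seem to do nothing to our marker. Deeper sequencing would not repair that. I will order females.

It is tempting to reason that males raise aldosterone perfectly well on high-potassium food. But that happens in a whole animal, which may supply signals missing from a chamber. Filling half the places with males is no bargain either, because it would cost about half the average Cyp11b2 response.

Here is what I will do.

1. I will start from six eight-week-old females per treatment and feed them chow below 0.02% potassium overnight. I do not know that the diet is needed, but I will keep the conditions known to work.
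2. I will clean and quarter both adrenals, keep the glands separate, and run carbogen-gassed medium over them at 0.15 mL/min and 37°C.
3. After 30 minutes at 3 mM K+, both glands will get vehicle or 10 nM tacrolimus for an hour. One will then move to 5 mM for 90 minutes, with treatment maintained in both.
4. Before making libraries, I will run qPCR on a little of the RNA. Normalized Cyp11b2 Ct should fall about one cycle with potassium in the vehicle group and hold steady under tacrolimus.
5. Only then will I sequence, retaining the pairing by mouse and selecting genes whose potassium response shrinks with tacrolimus.

The case against male tissue rests on little evidence, and it tells me nothing about other genes. I can check a few donated males by qPCR beside the females without risking the library budget. I will label the shortlist as coming from females.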